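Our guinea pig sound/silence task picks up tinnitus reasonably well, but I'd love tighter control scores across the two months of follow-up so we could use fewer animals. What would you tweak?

My first tweak would be to score each animal against its own baseline and average over several sessions. Collect at least five stable baselines, express silent responses relative to sound responses within each session, and pool three sessions per follow-up point. Using baseline as a covariate in a mixed model usually gains more power than counting positive and negative animals, and you can try it on your existing data.

Then plot each control over time, because the pattern tells you what to change next. Scatter from day to day usually reflects motivation. Fix the testing time and the interval since food or water, including after weekends, and set a minimum response count for a valid session. Guinea pigs freeze readily, so keep the handler and chamber constant, allow five minutes to settle, and test before cage changes. Keep restriction mild and vitamin C intake steady, and update target weights as they grow.

If controls drift together, suspect that they're learning about the test trials, since unreinforced silence gradually loses its meaning. If you train with shock and drop it after exposure, try keeping the same mild, intermittent, capped schedule throughout in all groups. In rat lick suppression, this can hold controls steady for weeks without erasing tinnitus-like licking, though it may not transfer to guinea pigs, and exposed animals could partly learn to disregard their tinnitus. If you use unreinforced probes, I'd limit them to about 10 to 20% of trials in widely spaced blocks, judged against time-matched controls, with reinforced sound trials maintaining performance in between. Rewarding only some correct responses during training makes probes harder to spot.

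If the same animals are always high or low, tighten the entry criterion before exposure, for example to three consecutive sessions within 10 to 15% of their own mean, and balance groups on baseline score. Check whether the outliers share a chamber, since a fan or speaker hiss can spoil silence, and have their ears examined for middle ear disease.

Pilot any procedural change with a few controls and a salicylate check, to be sure you haven't flattened the tinnitus signal too. Cutting the standard deviation by 20% saves about a third of the animals, though less if most of the variance comes from which exposed animals develop tinnitus.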